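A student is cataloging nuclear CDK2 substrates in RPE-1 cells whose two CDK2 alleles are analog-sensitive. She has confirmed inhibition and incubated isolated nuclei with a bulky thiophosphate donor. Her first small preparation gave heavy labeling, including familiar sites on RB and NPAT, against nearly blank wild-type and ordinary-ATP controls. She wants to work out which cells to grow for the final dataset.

The usual choice is the knock-in alone, which can fail because inhibitor sensitivity does not guarantee detectable labeling. Early in the reaction, approximately:

signal ∝ active kinase × unoccupied sites × time.

Scarce kinase or already phosphorylated sites can therefore push real substrates below detection. In that event, one expresses extra analog-sensitive kinase and confirms cyclin binding.

Here, heavy specific labeling that includes RB and NPAT shows that the product is already large enough. Increasing the first factor would needlessly risk nonphysiological targets. She should grow her existing cells and collect replicates with the same controls.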